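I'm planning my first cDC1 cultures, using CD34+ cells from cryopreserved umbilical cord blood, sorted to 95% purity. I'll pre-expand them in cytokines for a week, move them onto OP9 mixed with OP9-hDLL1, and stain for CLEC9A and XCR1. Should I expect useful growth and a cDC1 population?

Yes, once we've asked whether the protocol was built for your cells. A borrowed method can fail when cells from a new source need support that it doesn't provide. That probably explains why progenitors from non-mobilized adult blood can stall in cytokines and do poorly on OP9 alone, yet grow when plated straight onto human marrow stromal cells with OP9-hDLL1.

Yours come from cord blood, a source for which this method was developed, so there is no mismatch. Expect expansion followed by a mixed culture containing cDC1-like cells. Keep both the pre-expansion and your feeders. Labs report mixed results even on the adult problem, so check your own yield with the usual CLEC9A+XCR1+ count at harvest.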